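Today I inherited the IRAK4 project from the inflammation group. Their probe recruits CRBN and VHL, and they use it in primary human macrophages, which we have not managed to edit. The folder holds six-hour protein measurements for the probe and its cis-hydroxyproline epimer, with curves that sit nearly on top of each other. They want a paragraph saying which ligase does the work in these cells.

It is tempting to write that CRBN does everything, but that assumes the macrophages hold equal amounts of both compounds. If the epimer builds up more, its CRBN arm could make up for a substantial loss of VHL activity. For now I have to write "unresolved."

I need to keep the probe constant and take away the ligase. Knockouts are unavailable, so I will pretreat with 20 µM VH298, 20 µM pomalidomide or vehicle, using cells from the same donor. Single-ligase degraders will tell me whether each block works. Then I will collect probe time courses across doses. Slower or less potent degradation under VH298 would mean VHL contributes, whereas no change in either would mean no detectable benefit here.

I also want CRBN tracer IC50 values in live and lysed cells, on either side of six hours. Similar lysed values and a lower live/lysed ratio would point to better epimer availability. If that requires a reporter line, I will also compare both compounds in VH298-blocked macrophages, where a matched pair should overlay. Precedent is slim, so I should not presume which way exposure differs.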